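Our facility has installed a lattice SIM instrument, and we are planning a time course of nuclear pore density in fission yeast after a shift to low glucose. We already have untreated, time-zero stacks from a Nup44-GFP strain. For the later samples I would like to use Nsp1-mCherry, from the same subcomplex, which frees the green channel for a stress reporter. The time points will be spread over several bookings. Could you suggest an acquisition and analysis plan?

Run the entire course with Nsp1-mCherry, including time zero, and bring an unshifted culture of that strain to every booking. Spot counts can depend reproducibly on the tagged nucleoporin, even within a subcomplex and at matched brightness. Switching after time zero could therefore create an apparent glucose response, and variation between bookings could distort the rest of the curve.

1. Establish the red strain's baseline in several independent untreated cultures, with the green strain alongside. Support for marker offsets comes from one species and one analysis pipeline, so find their direction and size on your instrument.

2. At each time point, select shifted and control cells at the same cell cycle stage.

3. Locate spots from the brightest voxel downward, masking each with a spheroid before finding the next. Try a width of 320 nm, a depth of 625 nm and a cutoff at 25% of each nucleus's peak. Confirm visually that these suit your optics and the red channel, then lock them.

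4. Wrap the spots in a convex hull, rejecting no more than 10% where doing so improves the proportion on its surface. Divide count by hull area, and distrust this area for lobed nuclei.

5. Divide each density by its concurrent control mean, and plot these ratios against time across replicate courses. Any confirmation with Nup44-GFP needs its own controls and ratio curve.

6. Process synthetic nuclei with known pore numbers and this instrument's blur and noise. Divide real counts by the recovered fraction. Conventional 3D-SIM misses about 10–30% of random pores at 4–7 per square micrometer, with greater losses under crowding or clustering. Marker offsets survive this correction, so label absolute values with the marker.

7. Measure total nuclear fluorescence before reconstruction, subtract background and divide by area. A flat signal with falling spot density may reflect clustering. If you need to know whether both tags report the same pores, combine them in one strain and look for matches within 250 nm.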